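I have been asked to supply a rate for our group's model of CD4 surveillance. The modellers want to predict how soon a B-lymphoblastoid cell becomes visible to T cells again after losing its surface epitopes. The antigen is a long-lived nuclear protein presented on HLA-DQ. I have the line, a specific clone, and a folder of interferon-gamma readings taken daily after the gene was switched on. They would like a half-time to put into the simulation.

A half-time fitted to that folder could leave the simulated cells invisible for far too long. Those cultures had to accumulate protein first, which can take days, whereas the modelled cells already contain it.

I need to remove the epitope while keeping the protein. Can acid do that for class II? I would not rely on a quick rinse, but 20 minutes on ice at pH 3.1 can clear both MHC classes from living lymphoblastoid cells.

So I will wash fully induced cells in PBS, treat them with 0.131 M citric acid plus 0.066 M Na2HPO4, neutralise with excess medium, wash and reculture. Starting immediately, and continuing for several days, I will fix samples (1% paraformaldehyde, then 0.2 M glycine, 10 minutes apiece) and wash them for an unsaturated T cell assay.

My half-time is when background-corrected recognition reaches half that of matched unstripped cells. I must label it as functional, since I am not counting peptides. Evidence for DQ is especially thin, so I will first verify initial loss, survival and rescue by added peptide.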